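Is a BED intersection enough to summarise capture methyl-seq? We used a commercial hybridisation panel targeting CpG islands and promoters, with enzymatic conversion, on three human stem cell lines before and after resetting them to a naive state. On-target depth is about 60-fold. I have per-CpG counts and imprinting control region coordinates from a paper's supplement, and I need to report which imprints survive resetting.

Look around the intervals before intersecting. Your panel samples patches chosen by its manufacturer, while the supplement gives approximate boundaries. If an entry divides or clips the real region, most of its captured CpGs may fall outside it. A deeply sequenced locus would then look nearly empty.

1. Compare the two states across all captured CpGs first. Reasonable cutoffs are 20 reads in each sample, a change of at least 25 percentage points, and q ≤ 0.01.

2. Graph each locus with its internal gaps and 1–2 kb of neighbouring sequence, showing nonsignificant sites too. Count tested and hypomethylated CpGs separately for intervals, gaps and flanks. Spend most of your effort here.

3. Identify runs near 50% before resetting that fall severely afterwards. Naive cells lose methylation widely, so a fall alone is weak evidence. A flank starting at 90% does not qualify.

4. Unite intervals at one locus if the sites between them qualify. Push an edge outward to the final CpG of an adjoining run that qualifies across lines. Halt where the pattern or reads give out. Adding a fixed margin everywhere would mix in ordinary DNA.

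5. Lock these coordinates for all six samples. Take 100 × methylated reads / total reads at each site, then average every site with sufficient depth throughout, regardless of significance.

6. Publish each change with scores and CpG numbers for both coordinate sets. Starting cultures should still score around 50%, and new sites should track those in well-annotated regions. Few significant hits do not prove survival, and “unassessable” is justified only once gaps and flanks have been checked.

Expect most intervals to need no editing. Direct evidence for such revisions is limited to a few mouse RRBS loci, and defining edges in the samples you score can overstate loss. Validate consequential edits in another line or by separating alleles at heterozygous SNPs. The edited intervals do not define the functional element, and they cannot recover uncaptured DNA or locate imprints missing before resetting.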